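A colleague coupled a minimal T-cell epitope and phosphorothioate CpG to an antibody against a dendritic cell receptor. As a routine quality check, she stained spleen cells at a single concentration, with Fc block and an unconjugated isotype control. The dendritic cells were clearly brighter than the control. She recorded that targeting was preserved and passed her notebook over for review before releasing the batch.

The experiment shows that the conjugate binds, but leaves open which component is responsible. Phosphorothioate CpG can attach to cells independently, and so can a minimal epitope, even on ice. Either could stain receptor-negative cells while an unconjugated isotype stays dark. Fc block addresses neither route.

Before release, she should make an isotype with matching peptide and CpG loading. Both conjugates and the cargo-free antibody need titrating on receptor-rich and receptor-poor subsets.

The decisive step is competition at a subsaturating dose, perhaps 30 nM. Cells should spend 15 minutes beforehand with 100 µg/ml unlabelled antibody, 15 µM free peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Combinations are also needed, since one route can hide another. For each subset, she should divide the drop in median fluorescence by the unblocked signal above background.

Staining displaced by peptide or oligonucleotide implicates that cargo. Peptide binding has limited supporting evidence and may not apply to her epitope. If it does, a longer peptide or genetically fused antigen can help, although attaching CpG can bring off-target binding back.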